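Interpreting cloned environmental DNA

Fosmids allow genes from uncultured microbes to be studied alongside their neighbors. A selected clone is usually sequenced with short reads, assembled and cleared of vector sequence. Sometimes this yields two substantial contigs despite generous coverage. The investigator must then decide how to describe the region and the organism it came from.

Such contigs need not represent one fragment. A single circle can carry two inserts alternating with two complete vectors, whose identical sequences collapse during assembly and vanish on trimming. A typical combined length is compatible with this, since lambda's packaging window, about 38 to 52 kb, can accommodate the extra backbone.

Before inferring linkage or common origin, assemble the intact construct from long reads that span every backbone and both its unique flanks, and verify it by restriction digestion. A vector-free join supports one insert, whereas intervening vector requires each contig to be interpreted independently.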